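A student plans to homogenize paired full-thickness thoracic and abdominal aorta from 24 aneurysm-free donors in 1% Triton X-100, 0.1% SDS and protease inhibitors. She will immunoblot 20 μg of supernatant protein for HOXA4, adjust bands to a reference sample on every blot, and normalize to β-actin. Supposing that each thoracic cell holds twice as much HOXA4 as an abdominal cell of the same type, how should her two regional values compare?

I start with what the ratio measures. Aorta is rich in matrix, and the two regions differ in cellularity, but β-actin comes from cells. Dividing by it therefore gives roughly HOXA4 per amount of cellular material, while the reference sample puts the blots on one scale.

I do wonder whether denser smooth muscle in the thoracic wall could imitate higher expression. More cells would raise both bands, so density itself largely cancels. What survives normalization is a difference in the mixture of cell types, if those types have different ratios of HOXA4 to β-actin. As a rough illustration, suppose that only smooth muscle made HOXA4, and that it supplied 80% of thoracic β-actin but 70% of abdominal β-actin. The twofold difference would then read as about 2.3-fold. Creating or erasing a whole twofold difference would require its share to differ twofold between sites. That could happen in an aneurysm, with muscle loss and inflammatory infiltration, but it is unlikely in paired, aneurysm-free walls.

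I also ask whether this fairly mild buffer leaves some chromatin-bound HOXA4 in the pellet. It may, but losing a similar fraction from both samples weakens the bands without changing their ratio, and I see no reason for recovery to differ greatly by region.

So I expect her normalized thoracic value to be about twice the abdominal value, provided both bands are within the linear range of detection. Cell composition may shift that figure modestly, but it should not hide or reverse the difference.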